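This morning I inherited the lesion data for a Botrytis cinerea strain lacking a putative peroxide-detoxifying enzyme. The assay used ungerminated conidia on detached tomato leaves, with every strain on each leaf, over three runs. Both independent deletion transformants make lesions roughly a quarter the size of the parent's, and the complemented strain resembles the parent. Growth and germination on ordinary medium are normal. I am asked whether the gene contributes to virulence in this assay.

The tomato leaves have already exposed a large defect. I would worry if a detoxification mutant looked normal on them and someone wanted to call the gene dispensable, because detached tomato can hide weaknesses that appear on attached leaves of other hosts. That is a risk of missing an effect, and this effect has plainly been seen. I can do the ordinary analysis without growing more hosts.

I'll remove the droplet area from each measurement and scale the remainder to that run's parental mean. Then I'll fit strain, allowing for run and for leaves from the same plant, and compare both deletions and the complemented strain with the parent. I'll give confidence intervals and the share of inoculations that produced lesions.

Matching transformants and restoration by complementation tie the defect to the gene, while normal growth argues against general unfitness. Provided the intervals bear out the difference, my answer is yes, the gene contributes to virulence on detached tomato leaves. Nobody has asked me to establish that host ROS cause the defect, so I won't claim it.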